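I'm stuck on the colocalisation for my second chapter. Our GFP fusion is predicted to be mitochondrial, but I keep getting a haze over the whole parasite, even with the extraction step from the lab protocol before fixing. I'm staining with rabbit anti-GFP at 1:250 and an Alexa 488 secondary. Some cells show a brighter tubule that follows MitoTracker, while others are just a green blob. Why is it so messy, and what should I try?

My best bet is that some of the GFP really is cytosolic, because the fusion is overexpressed, poorly imported or cleaved. The tubule suggests that targeting works, and the blobs may simply be your highest expressers. If your extraction is a standard saponin lysis of infected red cells, it leaves the parasite plasma membrane largely intact, so it won't remove that pool.

The quickest test is to image live cells using GFP's own fluorescence and 20 to 50 nM MitoTracker. The same day, stain the untagged parent and a secondary-only control, using identical settings with no saturated pixels.

If the haze is there live, run an anti-GFP western. A strong band near 27 kDa suggests free GFP, so try another linker or a small tag such as 3xHA. An intact fusion points towards poor import, which a weaker promoter or endogenous tagging may fix. Check that GFP is at the C terminus, since an N-terminal tag can mask the targeting sequence.

If the parent is hazy too, it's staining background, my second suspect. Titrate the primary at 1:500, 1:1,000 and 1:2,000, block for an hour in 3% BSA, and wash three times for ten minutes. If the secondary-only control glows, use a highly cross-adsorbed secondary at 1:1,000 and check unstained cells for autofluorescence.

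If live cells and controls both look clean, your preparation is probably damaging the mitochondrion. Skip the extraction, fix in 4% paraformaldehyde with 0.0075% glutaraldehyde for 30 minutes, then permeabilise in 0.1% Triton X-100 for ten minutes. Check your existing images too, as blobs with diffuse MitoTracker are probably damaged or dying cells.

For the chapter, take z-stacks of stage-matched cells, show line profiles across the tubule, and report the proportion with each pattern. If a cytosolic pool persists, a digitonin titration before fixing can release it while sparing the mitochondrion, but show unextracted cells alongside. In P. falciparum trophozoites, you can instead give 1 µM KAE609 for two hours in normal medium to make the parasite membrane saponin-sensitive, extract with 0.05% saponin from a lot checked for drug-dependent aldolase release, and promptly image unfixed.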